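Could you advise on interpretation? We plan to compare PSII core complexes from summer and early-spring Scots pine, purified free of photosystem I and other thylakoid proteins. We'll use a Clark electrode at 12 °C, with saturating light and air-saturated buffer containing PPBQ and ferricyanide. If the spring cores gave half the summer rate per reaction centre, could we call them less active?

You'd be attributing a smaller net gain to slower production, which fails if something else in the chamber removes the product at different rates. Whole pine thylakoids are such a case. Their light-driven oxygen uptake, apparently around photosystem I, is greater in spring and exaggerates the loss of PSII, so they need nitrogen purging before and just after addition.

That interference requires the consuming machinery to be present, and your purification leaves it behind. The dissolved oxygen therefore has no such pathway to feed.

So yes, with replicate preparations, you could conclude that the spring cores, as isolated, evolve oxygen about half as fast. Keep your air-saturated buffer, subtract the dark drift, and compare initial linear slopes per reaction centre as usual.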